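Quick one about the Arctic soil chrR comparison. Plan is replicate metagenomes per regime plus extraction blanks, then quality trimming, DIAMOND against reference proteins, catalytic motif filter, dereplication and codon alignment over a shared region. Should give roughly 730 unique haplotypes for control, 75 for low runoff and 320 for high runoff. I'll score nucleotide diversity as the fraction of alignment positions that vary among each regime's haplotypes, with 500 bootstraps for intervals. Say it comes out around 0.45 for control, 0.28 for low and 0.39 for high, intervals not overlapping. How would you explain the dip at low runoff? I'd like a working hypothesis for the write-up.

The fraction of positions that vary measures segregating sites, whereas nucleotide diversity is the average difference between two sequences. A position counts once any haplotype differs there, so the score rises with the number of haplotypes, which differs almost tenfold between these regimes.

Under a simple neutral model, segregating sites scale roughly as ln(n) + 0.58, giving 7.2 for control, 4.9 for low runoff and 6.3 for high runoff. Scaling down from the control's 0.45, identical underlying diversity predicts about 0.31 for low and 0.40 for high, against the supposed 0.28 and 0.39. Sample size therefore accounts for roughly 0.14 of the 0.17 dip. Saturation of variable sites would flatten this curve, while rare variants and sequencing errors would steepen it, so the remainder is too small to interpret. Bootstrapping each regime at its own size retains the bias, so separated intervals offer no protection.

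The low haplotype count could itself be biological, but it could equally reflect shallower sequencing or fewer chrR reads, and dereplication discards the frequencies needed to distinguish these.

The best working hypothesis is that the dip mainly reflects recovering fewer sequences at low runoff. Repeatedly subsampling every regime to 75 haplotypes should bring all three near 0.3. For the write-up, calculate mean pairwise differences per site from reads before dereplication, at matched coverage within each replicate, and report chrR abundance normalised to single-copy genes separately. A runoff mechanism is warranted only if a difference survives that analysis.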